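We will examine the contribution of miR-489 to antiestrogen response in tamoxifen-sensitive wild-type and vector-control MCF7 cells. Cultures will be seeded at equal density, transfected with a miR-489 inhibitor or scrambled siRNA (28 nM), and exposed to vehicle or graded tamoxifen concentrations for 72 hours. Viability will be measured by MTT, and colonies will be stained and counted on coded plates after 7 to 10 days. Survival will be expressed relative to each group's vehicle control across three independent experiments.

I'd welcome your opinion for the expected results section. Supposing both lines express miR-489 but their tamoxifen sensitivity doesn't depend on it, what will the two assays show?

If tamoxifen sensitivity is independent of miR-489, inhibiting the microRNA should leave the fractional response to each dose unchanged. The question is whether anything else in the design would separate the curves.

One possibility is that miR-489 restrains ordinary proliferation, so that its inhibition raises MTT absorbance and colony numbers even without drug. Expressing survival relative to each group's own vehicle control cancels any such proportional effect. A residual difference would require a growth change large enough to alter the number of divisions substantially, or to drive vehicle wells to confluence. That is unlikely over 72 hours in cultures seeded to remain subconfluent, and colony counts are less sensitive to modest changes in growth rate.

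A second concern is that scrambled siRNA is a duplex, whereas microRNA inhibitors are usually modified single strands, so the two could cause different nonspecific stress. To mislead, however, that stress would have to interact with tamoxifen, since simple cell loss also normalises out. At 28 nM, with the same transfection conditions, a substantial interaction is unlikely.

The expected result is therefore a dose-dependent fall in both MTT signal and colony formation, with essentially overlapping normalised curves for inhibitor and scrambled transfections. Wild-type and vector-control cells should behave alike, with no reproducible shift in IC50 or surviving fraction. Raw vehicle values may differ between transfections without implying altered sensitivity. Colony formation may also be suppressed at lower concentrations than the MTT signal, because it requires sustained proliferation, but this should apply equally to both transfection groups.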